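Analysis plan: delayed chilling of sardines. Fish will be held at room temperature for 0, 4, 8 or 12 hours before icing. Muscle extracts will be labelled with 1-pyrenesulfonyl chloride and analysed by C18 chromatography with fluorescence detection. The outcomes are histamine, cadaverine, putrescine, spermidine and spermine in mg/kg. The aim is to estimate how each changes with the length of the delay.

The histamine response will be defined as the total area of all its confirmed peaks, in both calibrants and extracts. Even when labelling is complete, histamine can yield three widely spaced, excimer-fluorescent products of equal, doubly labelled mass. The four linear amines yield one each. Integrating a single histamine peak would reduce sensitivity and introduce bias if the proportions varied.

Because this behaviour is not widely verified, assignments will be made locally before any sardines are analysed. Individual amine standards will be compared with a reagent blank from injection to the end of the gradient. A peak will qualify if it increases with concentration and emits near 486 nm on excitation at 350 nm.

The latest histamine peak is expected immediately after cadaverine. Batches will proceed only when this pair has a resolution of at least 1.5, since merging would overstate cadaverine.

If spiked muscle and pure standards give different slopes, concentrations will be calculated as intercept divided by slope from standard additions made before extraction. Recovery from independent spikes will accompany the results.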